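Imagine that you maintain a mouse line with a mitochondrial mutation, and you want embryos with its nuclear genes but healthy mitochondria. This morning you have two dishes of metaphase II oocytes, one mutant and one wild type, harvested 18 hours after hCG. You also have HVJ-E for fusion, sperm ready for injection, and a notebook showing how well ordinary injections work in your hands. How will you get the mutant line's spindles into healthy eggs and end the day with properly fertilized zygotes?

You probably want to do the surgery, let the egg recover, and add sperm last. But remember that the egg takes a rise in calcium as its signal to finish meiosis. Aspiration and fusion can set it off, probably by letting calcium in, and that happens even with HVJ-E. While you think your eggs are resting, some are entering anaphase with no sperm inside.

So the sperm goes in first. Inject the intact wild-type egg, well away from its spindle. Doesn't that activate it too? Yes, which is why you take a handful of eggs and keep moving. With a prompt exchange, fertilization can be about as good as with injection alone.

Next, the egg goes straight into cytochalasin B for five to ten minutes. Use just 2.5 micromolar, because any that lingers can trap the second polar body. Draw out the egg's own spindle with a pipette fifteen micrometers across inside.

Now pick up the mutant line's spindle with a twelve-micrometer pipette. The cytoplasm around it contains unwanted mitochondria, so carry it into five parts 10% polyvinylpyrrolidone, three parts serum substitute, and two parts cytochalasin medium. Nudge the cytoplasm out on one side, swing it off, and repeat on the other, without tearing the membrane. Right away, touch half the karyoplast to HVJ-E for forty to sixty seconds, tuck it under the zona, and press for three to five minutes. After fusion, wash thoroughly and culture.

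How do you know it worked? Count zygotes with two pronuclei and a second polar body, and divide by the eggs you reconstructed. Digital PCR tells you carryover, as the spindle donor's fraction of all mitochondrial copies.

This is limited mouse evidence, and laboratories disagree. Check it yourselves with both orders and injection-only controls, using eggs of the same age on the same day. Stain some transfer-first eggs for tubulin and DNA just before injection, and see whether their chromosomes have already separated.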